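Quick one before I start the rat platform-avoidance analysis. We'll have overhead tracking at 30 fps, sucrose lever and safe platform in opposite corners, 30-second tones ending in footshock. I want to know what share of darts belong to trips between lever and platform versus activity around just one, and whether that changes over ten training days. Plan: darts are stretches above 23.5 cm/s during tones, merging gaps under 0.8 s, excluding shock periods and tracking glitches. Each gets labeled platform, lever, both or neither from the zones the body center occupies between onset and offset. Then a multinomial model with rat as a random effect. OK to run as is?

The question is about trips, but the labels come from where the rat is while it exceeds 23.5 cm/s, so I need to know whether those describe the same thing. Detection itself seems sound. At 30 fps the threshold is about 0.8 cm per frame, which overhead tracking should resolve, and glitches and shock reactions are excluded. A multinomial model with a rat effect also suits repeated categorical events, with day as a predictor.

Now I picture an actual trip. The rat stops pressing, turns, accelerates, crosses the floor and brakes before stepping onto the platform. Its body center could be outside the lever zone before it reaches threshold, and it could drop below threshold before entering the platform zone. The dart is then only the fast middle of the journey, and a complete trip gets labeled lever, platform or neither. That moves events directly between the categories being compared.

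Would merging gaps under 0.8 s rescue it? That joins bursts separated by a hesitation, but adds nothing before the first or after the last. Generous zones would help, though they would also absorb unrelated activity. Nor can I count on the error staying constant over ten days. If trained rats leave earlier in the tone and approach more gently, the share labeled both could fall with no change in their routes, and the model would report that as learning.

I'm fairly confident this would undercount trips, though how badly depends on zone size and braking distance, so I wouldn't run it as is. I'd keep the detection and the model, but label each dart by origin and destination, using a window extended before onset and after offset, starting at about a second each way and still omitting shock periods. Before fitting, I'd check that window against video of a few dozen darts from early and late days, then fix it for all sessions.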